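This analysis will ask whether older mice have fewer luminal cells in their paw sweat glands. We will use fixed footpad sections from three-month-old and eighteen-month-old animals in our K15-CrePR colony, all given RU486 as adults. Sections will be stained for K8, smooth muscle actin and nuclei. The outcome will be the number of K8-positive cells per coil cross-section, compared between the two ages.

Luminal identity here comes from K8 antibody staining. Adult K15-CrePR induction labels myoepithelial cells too, and its specificity varies between labs, so a study that identified luminal cells by the reporter would need to verify it in its own mice. Our counts never use that label, and no induction pilot is required. An observer blinded to age will count nuclei within K8-positive cells in systematically sampled coil profiles. We will average the counts for each mouse and compare the age groups as planned, with the mouse as the unit of analysis.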